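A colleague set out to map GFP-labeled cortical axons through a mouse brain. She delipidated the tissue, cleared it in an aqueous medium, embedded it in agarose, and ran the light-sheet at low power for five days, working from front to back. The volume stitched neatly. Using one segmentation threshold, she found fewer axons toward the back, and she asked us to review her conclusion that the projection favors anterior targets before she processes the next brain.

The conclusion is premature because the posterior tiles were also the last acquired. GFP loses signal through both illumination and time at room temperature, and low power addresses only the former. Dim axons may simply have dropped below threshold. She should reimage the first tile with the original settings to look for loss.

For the next brain, the main change is to keep 1% (w/w) EDTP, sold as Quadrol, around the tissue throughout. It brightens GFP and slows its decline. She should mix, by weight, 25% urea, 22.5% sucrose, 22.5% antipyrine, 10% triethanolamine, 1% EDTP and 19% water, then check the refractive index. The delipidated brain should soak in darkness at 25 °C, with daily changes, until transparent. She should embed it in 2% agarose made in that solution, set it at 4 °C, and fill the chamber with the same solution.

Protection is incomplete and poorly quantified over days. She should keep the power low and first run her schedule on neighboring slices with and without EDTP, including a pH-matched control.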